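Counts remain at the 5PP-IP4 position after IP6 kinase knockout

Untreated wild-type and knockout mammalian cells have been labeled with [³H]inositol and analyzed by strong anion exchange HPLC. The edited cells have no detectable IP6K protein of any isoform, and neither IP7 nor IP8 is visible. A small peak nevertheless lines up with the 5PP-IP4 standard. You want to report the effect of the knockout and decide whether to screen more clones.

The absence of IP7 and IP8 is the key observation. Together with the missing proteins, it supports complete IP6K loss, so this peak alone is no reason to screen again.

The likely cause is a second compound eluting with 5PP-IP4. It might be another IP5 isomer, but that is unproven. Its presence does not make the wild-type peak mostly contaminant, as IP6Ks can account for the bulk of that signal even in untreated cells.

1. Check the integration limits first. Use an I(2,3,4,5,6)P5 standard to find the earlier minor peak, which may also contain I(1,2,4,5,6)P5. It can climb in knockouts and obscure the loss of 5PP-IP4, so measure it separately. Collect finer fractions if the two merge.
2. Scale the counts at the 5PP-IP4 position to each sample's lipid counts.
3. Obtain R by dividing knockout by same-experiment wild type, using at least three replicates.
4. Report 1 − R as the estimated IP6K-dependent fraction and the remainder as unidentified.

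The estimate is too small if knockout raises the contaminant. Because this guidance derives from a single cell line and separation method, determine R on your own system.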